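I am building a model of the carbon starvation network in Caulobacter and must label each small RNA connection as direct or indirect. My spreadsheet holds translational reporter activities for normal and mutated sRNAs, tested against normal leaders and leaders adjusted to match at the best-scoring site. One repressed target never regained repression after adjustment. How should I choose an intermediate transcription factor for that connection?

Such entries come from mutating an sRNA and repairing one predicted contact. When the same bases bind twice on the mRNA, the other contact stays broken, so a direct target can look indirect. Label this connection unresolved before adding any intermediate. Scan its leader and early coding region, with the best site masked, for even weak complements to the 10–15 nucleotides around the mutation. Have the sites compensated separately and jointly, then assayed against both sRNAs and empty vector. A specificity switch supports a direct connection. Otherwise, consider an intermediate, along with misfolding or misprediction.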